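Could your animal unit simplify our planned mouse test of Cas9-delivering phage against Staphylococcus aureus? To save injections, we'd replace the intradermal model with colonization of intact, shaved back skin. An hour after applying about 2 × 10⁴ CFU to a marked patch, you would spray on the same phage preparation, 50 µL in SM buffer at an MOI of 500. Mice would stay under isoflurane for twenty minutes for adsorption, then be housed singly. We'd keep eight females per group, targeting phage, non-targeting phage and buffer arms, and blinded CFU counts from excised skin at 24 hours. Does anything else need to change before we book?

Moving the bacteria from the dermis to the surface changes their condition as well as their location. In tissue they are warm, wet and supplied with nutrients. On intact skin they will have spent an hour drying on an acidic, nutrient-poor surface before treatment arrives. That matters because delivering the phage DNA is only the first step. The bacterium must then transcribe and translate it to make Cas9 and its guide, and desiccated cells do little of either.

A 50 µL spray of SM buffer spreads into a thin film that will evaporate quickly on a warm mouse. Twenty minutes of anesthesia prevents grooming and may allow adsorption, but it does not keep the cells hydrated over the longer period needed for expression and killing. An MOI of 500 cannot compensate for inactive recipients. The serious risk is therefore that all three arms give similar counts even though the construct works. Phage left on the skin could also act once the tissue is homogenized and plated, producing killing that never happened on the animal.

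The remaining comparisons are sound. Non-targeting phage accounts for effects of the particles and preparation, while the buffer arm accounts for wetting and handling. Anesthesia is shared across groups, single housing prevents transfer between mice, and blinding protects the counts. None of those controls would reveal dryness as the cause of a negative result, however, and adding animals would not fix it.

Change the vehicle before booking. Apply the same dose in a phage-compatible, preservative-free hydrogel held under a small occlusive dressing, with identical gel and covering in all three arms. Because this will retain more phage at the site, also process the excised skin cold and wash the pelleted homogenate before plating to limit killing after collection. Keep the group sizes and the 24-hour endpoint, and interpret the result as decolonization of hydrated intact skin.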